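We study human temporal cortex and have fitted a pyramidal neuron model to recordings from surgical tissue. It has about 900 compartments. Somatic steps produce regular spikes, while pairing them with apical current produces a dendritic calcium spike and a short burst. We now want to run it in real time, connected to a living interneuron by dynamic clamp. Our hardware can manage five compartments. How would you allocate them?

Give one to the soma, three to the dendritic tree, and one to the distance between them. A conventional collapse shortens the apical path, and your calcium spike and burst may disappear even though the area is corrected. The same shortening tends to remove tonic firing from Purkinje models, so check every behavior. Neither extra load nor stronger calcium conductance is a dependable remedy.

1. Save somatic and apical voltages from the full model for each stimulus condition.
2. Leave the soma alone. Pool the branches into three consecutive cylinders, using radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ for branches of radius rᵢ and length lᵢ.
3. Put a long, thin coupler between the soma and those cylinders, with the apical dendrite's channels and passive properties. As a first guess, make the total length resemble the original path to the calcium spike zone. If you distinguish smooth from spiny capacitance, use smooth for the coupler and its neighbor and spiny for the outer pair.
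4. Calculate C as full dendritic area divided by reduced dendritic area, coupler included. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it.
5. Put most of your effort into scanning coupler length at your fitted axial resistivity, then refine the diameter. Recalculate C every time. Scan above and below the first guess, because a cell that will not burst may be either too compact or too extended.
6. If extracellular potassium accumulates in your model, begin with its rate coefficient divided by C and refit it.
7. Confirm that regular firing occurs without calcium spikes and that pairing evokes both the calcium spike and the burst. Then apply identical partial calcium channel block to both models and compare them.

This construction comes from a single hand-tuned Purkinje model, so success in human pyramidal cells is not assured. The coupler is also artificial, so verify responses to your inhibitory conductance before connecting a living cell.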